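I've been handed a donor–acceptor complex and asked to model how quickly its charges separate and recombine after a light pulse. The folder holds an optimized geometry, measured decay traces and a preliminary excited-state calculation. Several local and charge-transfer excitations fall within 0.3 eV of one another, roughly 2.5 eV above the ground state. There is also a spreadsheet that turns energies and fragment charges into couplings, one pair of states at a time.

A quick pass through that spreadsheet could make recombination three or four orders of magnitude too fast. It uses |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], where Δq is the donor-minus-acceptor charge matrix. The distant ground state feels safe, but ΔE sits in the numerator, amplifying whatever neighboring states mix into Δq₁₂. That is probably why recombination couplings can be 30 to 100 times too high while separation couplings stay within about threefold either way. The rate then squares the error. I can't screen by purity, since fairly pure charge-transfer states can suffer too.

So I need multistate fragment charge difference.

First I'll compute the excitations with an optimally tuned range-separated functional. I'll build the whole Δq matrix, covering the ground state and every low-lying local and charge-transfer state, bright ones included. Keeping the ground state in this shared treatment matters most.

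Then I'll diagonalize Δq, labeling eigenvectors with eigenvalues near 0 as neutral and those near ±2 as charge-transfer. After transforming the adiabatic Hamiltonian into this basis, I'll rediagonalize each block and take the interblock elements as couplings. I'll repeat with higher states until the values stop drifting, paying closest attention to recombination.

For driving forces I want relaxed geometries and state-specific solvation, because linear-response solvation can leave charge-transfer energies too high. Once I've confirmed weak coupling and localized states, I'll calculate Marcus–Levich–Jortner rates for all channels and join them with internal conversion in a kinetic model.

The evidence for this effect is limited and mixed, so I won't borrow those ratios as corrections. I'll compare both sets of couplings here and test the kinetics against the traces. Agreement will be only indirect support, given how sharply inverted-region rates respond to driving force and reorganization energy.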